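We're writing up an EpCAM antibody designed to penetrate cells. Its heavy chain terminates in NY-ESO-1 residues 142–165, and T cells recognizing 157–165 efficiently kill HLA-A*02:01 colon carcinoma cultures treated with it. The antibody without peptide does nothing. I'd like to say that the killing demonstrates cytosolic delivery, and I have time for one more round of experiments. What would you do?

The usual move is to add an escape-deficient control, but that can only expose background. Your fusion ends at the epitope's final residue, so it may load surface HLA and trigger killing without entering. Remove that route by extending the insert to 142–178 or 142–180. The native tail must then be cleaved in the cytosol. Aim for these 13–15 residues, as fewer than seven may never be processed. Tail lengths are borrowed from one other epitope, so make your claim only if cells become targets after 18 hours at 37 °C but not after 3 hours at 4 °C.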